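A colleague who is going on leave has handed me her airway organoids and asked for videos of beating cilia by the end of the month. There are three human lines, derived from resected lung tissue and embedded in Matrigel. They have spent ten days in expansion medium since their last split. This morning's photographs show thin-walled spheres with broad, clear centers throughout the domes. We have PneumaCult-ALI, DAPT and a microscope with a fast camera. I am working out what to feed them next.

Before differentiating embedded organoids, I want to know whether the inward-facing cilia will have a cavity to grow into. That is a concern with cultures from nasal swabs, which mostly expand as solid balls and can end up with hardly any visible beating. For those, about four days in Advanced DMEM/F-12 without growth factors can open the lumens beforehand. The evidence is qualitative and labs have had mixed results, so anyone growing nasal lines should test it beside a direct switch.

These lines came from lung, however, and the clear centers show that they are already hollow. There is nothing to open, so I will differentiate them in the usual way.

1. Today I will file the photographs as my baseline and harvest one expanding well per line for reference RNA.
2. I will move the remaining wells directly into complete PneumaCult-ALI, made with its supplements, heparin and hydrocortisone, and add DAPT to 10 µM. The organoids will stay in their domes.
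3. I will replace that medium every second day.
4. After about a week, I will start inspecting the inner rim of the spheres at roughly 400× whenever I feed them, allowing for some lines to mature later than others.
5. Once beating is established, I will choose one early recording day for all three lines and film them at the same temperature.
6. I will count every organoid in fields chosen beforehand and report the proportion that beat. A few attractive videos would not tell my colleague how well each line performed.
7. I will verify differentiation by measuring FOXJ1 and SNTN against the reference RNA, expecting both to rise.

I can make up the differentiation medium now and change the wells this afternoon.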